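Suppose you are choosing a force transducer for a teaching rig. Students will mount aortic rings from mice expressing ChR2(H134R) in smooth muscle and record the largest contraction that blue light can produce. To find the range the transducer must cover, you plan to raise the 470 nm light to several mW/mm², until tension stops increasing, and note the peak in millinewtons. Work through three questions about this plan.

The only quantity wanted here is maximal force.

**When would bright light mislead?** It misleads in tests of L-type calcium channel blockers. Brightly lit ChR2 aorta contracts almost fully despite the block, so those tests belong below 0.1 mW/mm².

**Does that matter for choosing a transducer?** It does not, because the transducer bears the load however the calcium enters. Dim light would underestimate the range needed.

**How should you proceed?** Use saturating light as planned, and choose a transducer that comfortably covers the peak.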